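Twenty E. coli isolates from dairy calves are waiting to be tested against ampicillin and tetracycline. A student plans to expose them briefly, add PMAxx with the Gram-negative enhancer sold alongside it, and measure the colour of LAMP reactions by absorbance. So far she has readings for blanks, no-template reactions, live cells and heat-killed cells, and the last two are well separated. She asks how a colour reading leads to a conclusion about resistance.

Work backwards from the colour. A positive reaction requires amplifiable DNA, and DNA stays amplifiable when the cell keeps PMAxx out. A negative reaction thus points to dye entry, which can happen without death.

Entry depends on the drug and enhancer together. Ampicillin attacks the wall, and adding enhancer can make even resistant cells read like heat-killed ones. Sublethal wall stress is a plausible but untested explanation. Tetracycline blocks translation, and susceptible cells can go on excluding dye unless enhancer is present.

Her existing controls cannot detect either error, because neither involves a drug. It follows that she must choose staining for each antibiotic using exposed cells whose susceptibility she already knows.

1. Prepare resistant and susceptible reference strains at about 10^7 CFU/mL. Hold them at 37°C for 30 minutes without drug, with 16 µg/mL ampicillin, or with 8 µg/mL tetracycline, as final concentrations.
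2. Test each undyed, with 25 µM PMAxx, and with that dye plus 1× enhancer. Incubate in the dark for 10 minutes and illuminate on ice for another 10. Carry heat-killed and no-template controls through LAMP too.
3. Remove background and scale the absorbance by calculating (sample − blank)/(no-template control − blank). On this scale, anything above the no-template mean plus two standard deviations is positive.
4. Retain the staining that leaves exposed resistant cells close to live cells and makes susceptible cells negative. The likely choices are dye alone for ampicillin and added enhancer for tetracycline.
5. Verify by qPCR that Ct with dye minus Ct without dye resembles the live value for exposed resistant cells and is larger for susceptible cells.
6. Test the calf isolates beside both exposed references. If a reference fails, or ampicillin signal vanishes with unvalidated enhancer, record "indeterminate," repeat with corrected staining and confirm by broth microdilution.

Evidence for these settings is thin, so her calls are presumptive until validated locally. They are not established for other drugs, other species, mixtures or low cell numbers.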